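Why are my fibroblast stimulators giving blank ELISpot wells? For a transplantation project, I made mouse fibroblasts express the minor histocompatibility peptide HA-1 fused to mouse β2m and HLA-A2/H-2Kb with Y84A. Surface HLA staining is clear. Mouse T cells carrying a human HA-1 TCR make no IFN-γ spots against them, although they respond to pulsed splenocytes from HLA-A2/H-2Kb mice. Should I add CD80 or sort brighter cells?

The telling detail is mouse β2m combined with Y84A on a chimeric heavy chain. A single-chain trimer built that way can fail to stimulate a working TCR at all, and HLA staining cannot tell you whether the peptide is recognizable. Rebuild it before spending time on CD80 or sorting. Simply moving to a Y84C disulfide trap can leave you with the same blank wells.

Put HA-1 directly after the human β2m leader. Follow it with a 15-residue glycine-serine linker lacking cysteine, mature human β2m, a 20-residue glycine-serine linker and the anchored chimera with native Y84 and H74L, in mature numbering. Use the human β2m even though these are mouse fibroblasts.

Stain for human β2m, then repeat the ELISpot beside an irrelevant-peptide trimer and pulsed fibroblasts expressing the untethered chimera. Those pulsed cells will show whether fibroblasts can stimulate your T cells in the first place.

This is the best-supported starting point, but the evidence is narrow and does not identify the responsible change. If HA-1 still fails, alter β2m species and groove residues one at a time.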